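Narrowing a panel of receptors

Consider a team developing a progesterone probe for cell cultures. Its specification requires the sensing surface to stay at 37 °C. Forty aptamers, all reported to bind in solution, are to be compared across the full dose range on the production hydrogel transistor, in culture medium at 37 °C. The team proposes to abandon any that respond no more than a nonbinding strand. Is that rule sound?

Rejecting a silent binder is risky when a sensor is screened at one temperature and could be used at another. Cortisol aptamers in transistor hydrogels, for example, can lose their signal or change its direction on warming, and progesterone aptamers conceivably share that behaviour.

This screen, however, uses the finished device at the only temperature the specification allows. A candidate that signals at 20 °C but not at 37 °C would still fail in service. The team should discard the silent aptamers as proposed and calibrate the best of the rest at 37 °C.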